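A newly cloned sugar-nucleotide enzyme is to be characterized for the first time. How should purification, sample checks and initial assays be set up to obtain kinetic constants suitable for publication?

Aim for two independent preparations of ligand-free enzyme and an assay whose product you have identified directly.

1. Express with a cleavable His tag at about 18 °C. Purify by nickel affinity, cleavage and gel filtration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Freeze single-use aliquots with 10% glycerol.
2. Check purity, intact mass and oligomeric state. These enzymes often retain nucleotides or NAD(H), so record a UV spectrum. If A260/A280 is well above 0.6, analyze a denatured extract by HPLC, then remove inhibitors or replenish essential cofactor. Human UDP-glucose dehydrogenase, for example, retains a bacterial UDP-sugar that causes a lag and inflates Km unless washed off on the affinity column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. Its allosteric homologs may need this too, but confirm bound ligand and pH tolerance first.
3. Confirm the product by LC-MS against a standard, or NMR if it is new. An active-site mutant controls for host activity.
4. Choose a continuous assay where possible: 340 nm for dehydrogenases, coupled pyrophosphate detection for nucleotidyltransferases, or coupled UDP detection for glycosyltransferases. Otherwise, use quenched HPLC time points. Verify that doubling the coupling enzymes changes nothing.
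5. Optimize pH and metal, starting with 5 mM MgCl2, at a fixed temperature. Confirm that rates are proportional to enzyme and stay below 10% conversion. Adding 0.1 mg/mL BSA protects dilute enzyme.
6. Measure eight to ten concentrations spanning 0.2 to 10 times Km in triplicate, with cosubstrate saturating and nucleotide stocks quantified by absorbance.
7. Fit by nonlinear regression, checking for cooperativity and substrate inhibition. Report kcat per active site, Km and kcat/Km with uncertainties, following the STRENDA guidelines.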